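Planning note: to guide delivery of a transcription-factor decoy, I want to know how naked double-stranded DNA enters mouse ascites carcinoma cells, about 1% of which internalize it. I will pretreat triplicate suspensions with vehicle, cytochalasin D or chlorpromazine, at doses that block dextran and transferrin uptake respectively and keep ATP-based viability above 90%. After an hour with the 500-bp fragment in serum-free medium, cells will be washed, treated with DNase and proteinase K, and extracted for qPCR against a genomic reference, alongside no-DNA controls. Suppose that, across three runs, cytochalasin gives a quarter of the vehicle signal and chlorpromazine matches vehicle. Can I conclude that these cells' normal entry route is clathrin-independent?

Several simple artefacts are covered. DNase and proteinase K should remove most surface-bound fragment, the no-DNA controls reveal contamination, and the genomic reference corrects for cell recovery. Three consistent runs make chance an unlikely explanation for a fourfold drop, so the cytochalasin result supports a role for actin. Actin can also assist clathrin-mediated uptake, however, which leaves your conclusion resting on the unchanged signal with chlorpromazine.

That signal is the total protected DNA across all cells, although normally only about one cell in a hundred contributes. An unchanged total means an unchanged route only if the same cells are still taking up DNA in the same way. Chlorpromazine gives you a specific reason to doubt this. It is a cationic amphiphile that inserts into membranes and can increase their permeability near the doses used to block endocytosis, especially without serum to bind it. If it blocked the normal route but admitted a comparable amount of DNA into another 1% of cells, or a little into many, your qPCR could match vehicle.

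Viability above 90% cannot exclude a change in so few cells. DNase should clear DNA from permanently leaky cells, but not from those that reseal. A close cancellation would admittedly be a coincidence, which counts in favour of your reading, but partial masking could easily fit within qPCR variation. The transferrin control also describes the majority and does not establish that clathrin was blocked in the rare cells that matter.

Your result would suggest clathrin independence, with a real risk that the bulk measurement hides a clathrin contribution. Before designing delivery around it, repeat the comparison by confocal imaging with labelled fragment, labelled transferrin and a membrane-impermeant dye present throughout the incubation. If about 1% of cells still internalize their usual amount of DNA under chlorpromazine while excluding both transferrin and dye, the conclusion is well supported.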